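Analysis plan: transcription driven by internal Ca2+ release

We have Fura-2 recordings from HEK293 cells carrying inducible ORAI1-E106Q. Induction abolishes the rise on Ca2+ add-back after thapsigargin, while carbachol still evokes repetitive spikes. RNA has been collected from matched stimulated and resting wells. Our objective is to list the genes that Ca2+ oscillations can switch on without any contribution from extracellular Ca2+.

No gene will be labeled entry-independent until block is verified during carbachol stimulation. E106Q largely stops oscillations in HSG salivary cells, but HEK293 cells can keep spiking despite flat add-backs, apparently on influx too small for Fura-2 to detect. Because that influx is inferred, we will test for it. Uninduced, induced and ORAI triple-knockout cells will be recorded together in 2 mM Ca2+, with and without 5 µM Gd3+. If induced cells outlast the knockouts and Gd3+ stops them, we will label the existing samples "reduced entry" and collect new RNA under verified block.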